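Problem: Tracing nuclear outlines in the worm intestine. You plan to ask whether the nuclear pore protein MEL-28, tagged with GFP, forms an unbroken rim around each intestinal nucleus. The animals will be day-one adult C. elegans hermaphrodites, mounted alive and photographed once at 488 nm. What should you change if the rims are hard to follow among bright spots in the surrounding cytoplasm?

Suspect gut autofluorescence. In these adults, brief fixation in 95°C water removes most of it, while tagged MEL-28 stays bright and in place. Some other reporters fade or scatter, and the gut lumen rounds, so verify your strain.

Split tagged and untagged worms into live and fixed groups. Timing is unsettled, so first try about 1 ml of preheated water for a few seconds to a minute, then cool promptly. Omit levamisole during fixation, because it can distort nuclei. Image everything with identical settings. If untagged guts darken and the rims persist, trace fixed nuclei.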